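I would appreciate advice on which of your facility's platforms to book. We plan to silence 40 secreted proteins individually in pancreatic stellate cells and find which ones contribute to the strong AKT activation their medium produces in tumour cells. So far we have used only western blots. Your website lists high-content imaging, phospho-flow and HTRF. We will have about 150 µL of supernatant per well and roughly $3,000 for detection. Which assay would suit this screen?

I would book HTRF for phospho-AKT Ser473. It suits a strong, population-wide response, uses little supernatant and needs less optimisation than imaging or flow.

Titrate the medium before screening. With activation this strong, residual ligand and other factors may saturate AKT and hide even a good knockdown. Pilot non-targeting control medium from neat to 1:100 at 5, 15, 30 and 60 minutes, checked against your western. Choose a dilution where the response is just below its plateau and well above baseline, and use it for every sample. Stay with neat medium if it is already submaximal.

Seed tumour cells in 96-well plates, serum-starve them, and replace their medium with 50 µL of conditioned medium at that dilution, which allows duplicates with some spare. Lyse and transfer 16 µL to a white, low-volume detection plate. Collect and dilute the medium without serum or insulin, since both activate AKT.

Include non-targeting siRNA, unconditioned medium and a PI3K inhibitor on every plate. Forty targets in duplicate across three independent transfections come to about 300 wells with controls. One 500-test kit should cover that and the pilot, probably within budget, but get a quote including facility fees. Check stellate cell viability too, because a toxic knockdown will resemble a hit.

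Imaging is better if only some cells respond or the kit proves too expensive. Phospho-flow mainly helps with mixed populations, and detaching cells can disturb the signal.

Confirm hits with individual siRNAs and westerns for phospho- and total AKT, keeping reproducible partial reductions, as several factors may contribute. Test them neat too, since a factor that contributes after dilution may be dispensable at full strength.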